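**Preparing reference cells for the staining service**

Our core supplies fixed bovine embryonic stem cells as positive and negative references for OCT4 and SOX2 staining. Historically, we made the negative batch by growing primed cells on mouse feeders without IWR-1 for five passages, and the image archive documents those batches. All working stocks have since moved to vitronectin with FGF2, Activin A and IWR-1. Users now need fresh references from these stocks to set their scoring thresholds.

The archived negatives arose because removing IWR-1 left WNT signaling unopposed, and that WNT probably came from the feeders. On vitronectin with FGF2 and Activin A, cells can retain both markers for at least four passages without the inhibitor. The old procedure could therefore yield a "negative" batch full of positive cells, pushing thresholds so high that good cultures fail.

1. **Start with two adapted lines.** Use N2B27 with 1% low-fatty-acid BSA and 20 ng/mL each of FGF2 and Activin A. A second line helps expose behavior peculiar to one stock.
2. **Divide each among four treatments.** Give 2.5 µM IWR-1, no compound, 3 µM CHIR99021, or both compounds. This is the essential step, because it separates removing an inhibitor from actually activating WNT.
3. **Repeat the old procedure on feeders alongside.** This confirms that withdrawal still causes detectable loss in its original setting.
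4. **Continue for four to five passages.** Split the vitronectin cultures 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632 for survival. Stopping early could miss gradual loss.
5. **Record growth and stain all groups together.** On vitronectin, expect loss only with CHIR99021 alone. Do not choose negatives by appearance, since undifferentiated cells also form monolayers here.
6. **Check the no-compound group yourself.** Other labs report mixed outcomes. If it loses markers, keep IWR-1 for that line and investigate feeder carryover or endogenous WNT.
7. **Assign references from the staining.** Use IWR-1 cultures as positives and confirmed marker-negative CHIR99021 cultures as negatives. Preserved staining with both compounds supports WNT as the cause of the loss. Only then should users set thresholds.
8. **Leave master stocks on IWR-1.** The evidence for omission is short-term, and dropping it permanently calls for extended passaging, karyotyping and differentiation tests.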